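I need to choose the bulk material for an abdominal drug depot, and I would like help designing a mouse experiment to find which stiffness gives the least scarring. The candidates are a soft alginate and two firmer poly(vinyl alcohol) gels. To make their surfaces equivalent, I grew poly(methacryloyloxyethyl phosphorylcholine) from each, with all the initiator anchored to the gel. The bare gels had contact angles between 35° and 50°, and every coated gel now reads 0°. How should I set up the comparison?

Check the coatings before comparing stiffness. With only anchored initiator, brushes can grow micrometres thick, and your zero angles suggest that they did. The resulting surface can be rough enough to scar far more than bare gel, so you could mistake a coating effect for a stiffness effect.

1. Measure each material, coated and bare, by optical profilometry at fixed settings. If coating has multiplied the roughness, remake it as follows.
2. Add sacrificial initiator to restrict chains to about ten units. This matters most, because length is roughly conversion × [monomer]/[free initiator].
3. Place fresh initiator-bearing gels in water with 500 mM monomer, 50 mM 2-hydroxyethyl 2-bromoisobutyrate, 10 mM NaBr, and CuBr₂/tris(2-pyridylmethyl)amine at 1:4. The nominal catalyst loading of 50 mM is unusually high, so try lower amounts and assay leftover copper.
4. Bubble argon through for at least 30 minutes, illuminate at 365 nm for 20 hours, and wash thoroughly.
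5. Calculate chain length from the disappearance of vinyl NMR signal against an internal standard, and look for surface phosphorus. Expect nearly the original contact angles and no distinct layer in electron microscope cross-sections.
6. Repeat the profilometry. Aim for around 1.5 µm RMS without exceeding the bare value, and increase the free initiator if a batch is still severalfold rougher.
7. Implant coated and bare versions of every candidate. Compare the proportion encapsulated, capsule thickness, and collagen per area, and inspect the retrieved gels for cracks.

You may then find that stiffness matters little, since smooth coatings can keep fibrosis low from roughly 1 kPa to 20 MPa. In that case, choose the depot for toughness and its match to the tissue, remembering that brittle alginate can break in the body. Support for this approach is limited to one mouse strain, site, and duration, and roughness remains a probable cause, so your bare controls are essential.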